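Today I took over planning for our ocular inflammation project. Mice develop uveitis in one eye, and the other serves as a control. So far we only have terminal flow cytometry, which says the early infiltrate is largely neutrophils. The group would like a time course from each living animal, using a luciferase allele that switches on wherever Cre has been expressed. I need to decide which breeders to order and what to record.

First, I should order LysM-Cre. My instinct was to match the driver to the dominant cell and buy S100A8-Cre, but that line can give no dependable difference between eyes in life, even when roughly four in five ocular leukocytes are neutrophils. Glowing skin may hide the eye, although that explanation is untested. Specificity is worth little if I cannot see the signal in a whole mouse.

Next comes the readout. I'll inject luciferin from a single batch, allow ten minutes, and image with pupils dilated and ears and snout covered. From the mean of three or four exposures, initially three minutes apiece, I'll compute D = (inflamed eye flux − control eye flux) / flux from fur atop the head. Background is high and can shift severalfold between days, so simple change from baseline could badly exaggerate disease.

Support for the driver ranking is slim. Before expanding the colony, I want to see D rise above baseline and shams and follow our cytometry time course. I'll also still need cytometry for the neutrophil share, since LysM marks other myeloid cells too.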